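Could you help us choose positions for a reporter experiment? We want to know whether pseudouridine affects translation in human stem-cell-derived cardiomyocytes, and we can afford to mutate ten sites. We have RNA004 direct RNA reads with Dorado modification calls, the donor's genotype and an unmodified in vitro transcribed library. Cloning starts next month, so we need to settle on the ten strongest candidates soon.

The customary shortlist favours sites confirmed by U-to-C miscalls, but RNA004 largely erases those, so you could discard your best targets. Instead, exclude variants and require 20 reference-matching reads called modified or canonical. Take the modified fraction, without adding Cs, and subtract the same 9-mer's false-positive rate in your identically processed control. Rank sites reaching 20%, and treat only those with independent support, such as cardiomyocyte chemical mapping, as high confidence. Results vary among labs, so check your ten with modified and unmodified oligonucleotides before cloning.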